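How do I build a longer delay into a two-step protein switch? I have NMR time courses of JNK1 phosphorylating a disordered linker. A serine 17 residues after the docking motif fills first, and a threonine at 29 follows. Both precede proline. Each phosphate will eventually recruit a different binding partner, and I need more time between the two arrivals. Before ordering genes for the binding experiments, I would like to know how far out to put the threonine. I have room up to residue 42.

Moving it will probably add little delay. From about 13 to 43 residues downstream of the docking motif, JNK1 rates depend mainly on the acceptor, with serine faster than threonine, and on its flanks. Keep your positions and try different flanking residues around the threonine, leaving its proline intact. Avoid moving it upstream, where it may never fill. Fit each site to p(t) = 1 − exp(−kt) and choose the construct with the largest rate ratio that still approaches completion. Results from other labs are mixed, so check spacing with one docking-motif shift.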